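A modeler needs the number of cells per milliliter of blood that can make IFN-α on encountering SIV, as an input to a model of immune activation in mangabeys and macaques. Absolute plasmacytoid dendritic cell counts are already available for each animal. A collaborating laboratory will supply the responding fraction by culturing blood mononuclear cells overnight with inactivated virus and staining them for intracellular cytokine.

The required input is N = C × f, where C is the cell count and f is the responding fraction. Staining yields f × q, where q is the share of responders that make detectable cytokine after secretion is blocked. The estimate is therefore N × q.

Induction is strong by 2 hours and fades first in mangabeys, so a late block shrinks their q most, and the model mistakes brevity for scarcity. To keep q high, process blood immediately and add 10 µg/mL brefeldin A at 2 hours in both species. Because q is poorly known, compare 2-, 4- and 8-hour blocks before fitting.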